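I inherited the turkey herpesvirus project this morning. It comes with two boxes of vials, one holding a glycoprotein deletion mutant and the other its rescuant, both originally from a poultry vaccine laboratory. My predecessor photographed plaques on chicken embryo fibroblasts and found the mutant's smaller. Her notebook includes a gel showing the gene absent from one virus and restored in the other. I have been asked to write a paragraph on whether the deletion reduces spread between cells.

Her gel vouches for one locus. Elsewhere, passage and plaque purification could have left these viruses a dozen or more protein changes apart, however good their source. I don't know how likely that is, and measuring more plaques would just repeat any effect. I'll have the stocks she used sequenced end to end, align them to one reference and list the unshared variants. If the deletion stands alone, I can attribute the small plaques to it. Otherwise, I need a rebuilt, resequenced pair. For now, my paragraph will say that other mutations remain unexcluded.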